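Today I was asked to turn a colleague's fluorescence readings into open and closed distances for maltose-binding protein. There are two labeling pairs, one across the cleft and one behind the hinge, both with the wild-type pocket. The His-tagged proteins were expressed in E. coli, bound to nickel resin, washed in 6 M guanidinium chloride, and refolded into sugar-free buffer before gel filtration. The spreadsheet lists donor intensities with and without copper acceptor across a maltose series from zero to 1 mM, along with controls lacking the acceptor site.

Before treating zero maltose as open, I should consider whether anything could still be in the pocket. That is a concern for wild-type MBP purified in folded form from mammalian cells, where a host ligand seems able to keep it closed through washing and ion exchange. The remedy there is W340A with about 10 mM maltose.

These samples, however, came from bacteria and were washed while unfolded. There was no pocket to hold a ligand during that wash, and no sugar was supplied on refolding. I have no reason to request a mutant, and I will do the ordinary analysis.

1. I will subtract blanks and calculate the fraction of donor signal remaining after copper addition at each maltose concentration. Dividing by the corresponding control fraction and subtracting from one gives E.
2. I will plot E against maltose for both pairs. The cleft pair should gain efficiency and the hinge pair should lose it, each reaching a plateau after a change of about the predicted size. This routine look also tells me whether the refolded protein is functional.
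3. I will use the zero-maltose point for the open state and 1 mM for the closed state. With a wild-type Kd of around 2 µM, occupancy is 1000/(2 + 1000), or 99.8%, so no higher concentration is needed.
4. I will calculate r = R₀(1/E − 1)^(1/6) and compare the four values with the crystal β-carbon distances. Differences of a couple of ångströms are normal for small probes.
5. Since a spread of distances makes directly calculated movements look somewhat small, I will also solve for the mean of a Gaussian whose averaged efficiency matches each measurement. I will assume a full width at half maximum of 8 Å and repeat at 6 and 9 Å.

My colleague will get both sets of distances, with the assumed width stated beside the corrected ones.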